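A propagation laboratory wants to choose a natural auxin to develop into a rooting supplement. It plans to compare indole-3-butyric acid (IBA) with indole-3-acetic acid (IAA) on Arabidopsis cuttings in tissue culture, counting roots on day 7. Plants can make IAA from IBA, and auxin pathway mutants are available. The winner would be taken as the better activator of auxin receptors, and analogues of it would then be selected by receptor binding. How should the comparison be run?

Before selecting anything by receptor binding, test whether IBA still roots cuttings that cannot convert it to IAA. The reason lies in how a root count arises. The tissue takes up the compound, processes it, and responds to the resulting mixture. The count therefore reflects metabolism and elapsed time as well as receptor activity.

Kynurenine illustrates the consequence in mouse macrophages. It looks almost inactive at one week, works a few days later, and loses that effect when its conversion is prevented. Cuttings need not show the same lag, so their schedule has to come from their own measurements.

1. Compare vehicle with equimolar IBA and IAA over several concentrations. Running the product beside its precursor makes any delay visible. Keep lighting identical, since IAA degrades in illuminated medium.
2. Supply isotope-labeled IBA to spare cuttings and follow labeled IAA over time. The label separates conversion from the plant's own IAA production.
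3. Count roots on day 7 and again later, allowing time for roots to emerge after the measured conversion. This may uncover activity that the first count misses.
4. Apply all treatments to wild type and to a mutant impaired in conversion, such as ibr1 ibr3 ibr10. Compare each treatment with vehicle in the same genotype, because baseline rooting can differ.
5. Confirm that the mutant makes less labeled IAA and that its cuttings remain healthy. Otherwise, neither a retained response nor a lost one can be interpreted.
6. Examine the two responses together. If IBA loses activity while IAA keeps it, IBA depends on conversion. If both fail, the mutant may simply root poorly. Consider direct action only if IBA's effect survives a verified block.

Choose the auxin using both counts. If IBA wins and depends on conversion, select its analogues by rooting in living cuttings instead of by receptor binding.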